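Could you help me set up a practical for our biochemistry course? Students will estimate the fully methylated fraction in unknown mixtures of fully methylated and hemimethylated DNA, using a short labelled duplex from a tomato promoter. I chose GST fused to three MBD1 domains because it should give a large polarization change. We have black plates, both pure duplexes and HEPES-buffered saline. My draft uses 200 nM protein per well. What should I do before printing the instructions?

Change both the salt and the protein concentration. At the roughly 150 mM NaCl in your saline, this construct has essentially no methylation preference, so every unknown could give the same high reading. The extra domains probably add nonspecific electrostatic binding. More salt suppresses that, but also weakens binding overall, so you need more protein.

1. Prepare a starting condition of 400 mM NaCl, 1.5 µM fusion protein and 10–20 nM DNA. Buffer it with 20 mM HEPES, pH 7.4, containing 0.5 mM EDTA and 0.5 mM DTT.

2. Test it before the class. These amounts derive from a single DNA sequence, and other laboratories have had mixed results. Make binding curves for each pure duplex at 150, 250, 300 and 400 mM NaCl, going higher if necessary. Cover zero to several micromolar protein.

3. Fit a dissociation constant to each curve. At each salt concentration, divide the weaker binder's constant by the tighter binder's to obtain r. Pick a condition with a large r where the fully methylated curve still comes close to its plateau.

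4. Set the working protein concentration near the geometric mean of the constants, √(Kweak × Ktight). With simple binding and protein in excess, the gap between the duplexes is (√r − 1)/(√r + 1) of the full polarization span. That works out to about 52% for r = 10 and 82% for r = 100.

5. Mix standards at 0, 25, 50, 75 and 100% fully methylated DNA, keeping total DNA constant. Wait 10–15 minutes, read them, and verify that the response is linear.

6. Have students run those standards beside their unknowns in identical buffer and read composition from the line.

If next year's class uses a different construct, optimize salt again. A single domain already shows some preference at 150 mM and may not need 400 mM.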